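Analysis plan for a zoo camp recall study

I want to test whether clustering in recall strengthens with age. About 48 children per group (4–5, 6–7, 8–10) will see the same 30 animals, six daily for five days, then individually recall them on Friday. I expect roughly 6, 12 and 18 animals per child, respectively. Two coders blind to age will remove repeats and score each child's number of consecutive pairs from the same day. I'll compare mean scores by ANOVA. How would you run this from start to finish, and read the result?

Longer lists contain more same-day pairs by chance. In random recall, each transition has a 5/29 probability of staying within a day, so lists of 6, 12 and 18 yield about 0.9, 1.9 and 2.9 pairs. Your ANOVA would probably be significant even if nobody clustered.

Record recall order, remove repeats, code blind and reconcile disagreements. Then shuffle each child's list 1,000 times and score the observed proportion of same-day transitions minus the shuffled mean. Compare these scores using Welch's ANOVA and pairwise intervals, since short lists are noisier, and report recall totals separately.

Conclude that clustering strengthens with age only if this chance-corrected score rises. Rising raw counts cannot establish it.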